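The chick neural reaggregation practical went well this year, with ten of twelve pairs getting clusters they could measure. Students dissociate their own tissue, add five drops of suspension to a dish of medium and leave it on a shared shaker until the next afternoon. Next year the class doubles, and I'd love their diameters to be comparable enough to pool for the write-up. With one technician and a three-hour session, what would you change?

I'd have everyone seed the same number of cells in the same volume. Five drops from different dissociations can differ severalfold in cell number, which is probably your largest avoidable variation.

1. Let pairs dissociate their own tissue, using one embryo age and region and a fixed digestion time, then pool the suspensions through a 40 µm strainer. The technician does one trypan blue count, and pairs with poor yields still get a culture. Leave out any stringy or visibly dirty preparations.
2. Replace drops with a pipetted volume of ready-diluted suspension. Start with 2 ml at one million live cells per ml in identical 35 mm non-treated dishes, with antibiotics. Mix before each withdrawal, since cells settle quickly.
3. Keep this year's shaker speed, and check that 24 dishes plus spares fit, secured in a humid box. If you need a second shaker, match the orbit as well as the rpm, because both affect size.
4. Set a common culture time, such as 24 hours, and photograph everything at one magnification with a scale. Each pair should measure 30 aggregates in Fiji by a shared rule, such as every aggregate above 30 µm in successive preset fields, since students tend to pick the biggest.
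5. Pool one median per dish in a shared spreadsheet, treating these as technical replicates of one suspension.

Allow 20 minutes for briefing, 45 for dissection, 40 for dissociation, 25 for pooling and counting, and 20 for seeding, leaving half an hour spare. Have the technician aliquot reagents beforehand and pilot half, one and two million cells per ml, keeping the photographs as backup data.

If following their own tissue matters to the lesson, have each pair count and dilute their own cells instead, accepting more scatter and a tighter session. Ten out of twelve is a good result, so I'd leave the rest alone.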